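A pulse-chase is meant to time protein transport. Trypanosomes briefly receive radioactive amino acids, and dilution supposedly ends the labelling. In some lines it continues, possibly from an internal pool, making transport look slow.

Growth tests are meant to identify an enzyme's essential residues. However, E. coli needs so little biotin that a crippled biotin-synthesis enzyme, when overproduced, still supports growth, making a catalytic residue look dispensable.

Both methods mistake a reduced activity for an abolished one.

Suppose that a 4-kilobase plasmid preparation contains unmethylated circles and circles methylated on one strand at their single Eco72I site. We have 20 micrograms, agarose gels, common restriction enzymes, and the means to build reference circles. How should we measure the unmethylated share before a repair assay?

The obvious method, counting circles that Eco72I opens, would likewise treat an obstacle as absolute while leftover activity builds a signal.

| Case | Supposed stop | What may continue |
|---|---|---|
| Transport | Dilution | Labelling |
| Growth | Mutation | Catalysis |
| Plasmid | One methyl group | Cleavage |

The unmethylated share could therefore read high. On short duplexes, 1.8 units of Eco72I per pmol for 16 hours at 37 °C cuts roughly half of hemimethylated DNA, with either strand methylated. For plasmids, this is a suspicion to test.

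Starting from those conditions, find a digest that opens all unmethylated reference circles and spares fully methylated ones. Measure the linearized fraction of pure hemimethylated circles, h, and of your sample, C. Provided h is well below one, estimate the unmethylated share as (C − h)/(1 − h).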